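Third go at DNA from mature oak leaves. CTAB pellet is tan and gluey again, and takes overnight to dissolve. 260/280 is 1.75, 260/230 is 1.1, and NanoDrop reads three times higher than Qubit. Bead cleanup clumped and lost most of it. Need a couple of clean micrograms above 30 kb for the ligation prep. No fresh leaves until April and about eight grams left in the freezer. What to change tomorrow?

Add sorbitol washes before lysis, and try it on just one gram. The glue is most likely polysaccharide and the tan is oxidized phenolics, and both are easier to remove before they precipitate with the DNA. Leftover RNA may also be inflating the NanoDrop reading.

Grind the leaf without midribs in liquid nitrogen, never letting it thaw. Suspend it in 30 to 40 mL of cold wash (0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40 and freshly added 1% mercaptoethanol). Spin at 3,000 to 5,000 g for five minutes and discard the liquid. Repeat until it's no longer viscous or brown, usually two to four times.

Lyse in 10 mL of 3% CTAB buffer containing 1.4 M NaCl, 2% PVP and 1% mercaptoethanol at 60°C for 45 minutes. Extract with chloroform:isoamyl alcohol, treat with RNase A at 100 µg/mL for 30 minutes at 37°C, and extract again. Add half a volume of 5 M NaCl to keep polysaccharides dissolved, then 0.7 times the new volume of room-temperature isopropanol. Don't chill it, and hook out the threads if you can, since spinning brings the glue down too. Wash twice in 70% ethanol, dry briefly and dissolve in 10 mM Tris, using wide-bore tips throughout.

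You want a pale pellet, 260/230 near 2, and NanoDrop within about 1.5 times Qubit. Check the size, and use a Short Read Eliminator only if the DNA is clean and you can afford to lose half.

If it's still gluey, use a Qiagen Genomic-tip instead of beads, as polysaccharide probably caused the clumping. You can practice on your three old preps, well diluted and spun clear, and may recover your two micrograms that way. If it's still brown, raise the mercaptoethanol to 2% and halve the tissue. Should both fail, spend three grams on a nuclei isolation followed by a Nanobind plant kit, which still leaves you a reserve.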